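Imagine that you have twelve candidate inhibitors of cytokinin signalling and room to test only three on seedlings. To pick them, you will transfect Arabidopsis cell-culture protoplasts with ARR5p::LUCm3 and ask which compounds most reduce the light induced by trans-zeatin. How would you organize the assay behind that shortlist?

Measure on the day you transfect. Start in the morning, rest the washed cells for six hours, add luciferin, and give hormone an hour later. Waiting until tomorrow is tempting because the wells get brighter, but most of the induction over background goes away. Your uninhibited control would itself look inhibited! Give each compound its own hormone and mock wells, integrate the curves after treatment, and take their ratio and difference. Then choose your three compounds against a clearly induced, same-day control.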